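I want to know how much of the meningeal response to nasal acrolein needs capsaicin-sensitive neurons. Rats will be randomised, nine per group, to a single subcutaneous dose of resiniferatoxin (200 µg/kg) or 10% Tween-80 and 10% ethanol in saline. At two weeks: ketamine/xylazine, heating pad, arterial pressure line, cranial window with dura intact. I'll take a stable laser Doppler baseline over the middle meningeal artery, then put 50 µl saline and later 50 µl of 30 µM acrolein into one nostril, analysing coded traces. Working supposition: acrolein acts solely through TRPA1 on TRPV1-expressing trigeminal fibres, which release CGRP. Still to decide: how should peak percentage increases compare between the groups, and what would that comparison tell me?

Resiniferatoxin at this dose should cause lasting loss or silencing of most TRPV1-expressing sensory fibres, and the acute effects will have passed by two weeks. If acrolein acts only through TRPA1 on those fibres, both its target and the source of CGRP will be largely gone.

One concern is that treatment could impair the vessels themselves, since some arterial smooth muscle expresses TRPV1. To mimic denervation, however, it would have to remove much of the artery's capacity to dilate two weeks after a single dose. That is unlikely, because CGRP relaxes smooth muscle through its own receptor, and sensory denervation generally leaves direct vasodilator responses intact. Comparable baseline flux and arterial pressure would be reassuring, and topical CGRP at the end would check this directly.

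Incomplete ablation is more plausible. Even a modest surviving population could support a measurable response, which would understate neuronal dependence without hiding a large reduction. A capsaicin eye-wipe test beforehand, or trigeminal TRPV1 staining afterwards, would show how complete the lesion was.

Vehicle-treated rats should therefore show a clear, transient rise in flow after acrolein, while resiniferatoxin-treated rats should show a much smaller peak, approaching their saline response. After subtracting each animal's saline response, one minus the ratio of the treated mean to the vehicle mean estimates the fraction requiring capsaicin-sensitive neurons, and is probably a lower bound. A small remainder would not refute the supposition, whereas a largely preserved response despite verified ablation would. The expected reduction would show that these neurons are necessary, but would not establish that TRPA1 or CGRP is the mediator, or distinguish nasal from dural fibres, since both are ablated. Those questions need antagonists or local treatments.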